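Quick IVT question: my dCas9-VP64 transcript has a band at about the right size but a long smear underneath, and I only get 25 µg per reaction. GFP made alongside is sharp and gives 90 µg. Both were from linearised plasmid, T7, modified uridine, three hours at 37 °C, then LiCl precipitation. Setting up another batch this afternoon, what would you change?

I'd repurify the template, use fresh reagents with RNase inhibitor, and shorten the reaction to two hours. Your GFP shows that the chemistry works, but a transcript of roughly 4.5 to 5 kb is much less forgiving. These are the likely causes, in order.

1. Poor template would explain both the smear and the low yield. Run 200 ng on a gel and look for one sharp linear band. Even intact DNA can carry salt or RNase A from the plasmid prep, so treat with proteinase K for 30 minutes at 50 °C, extract with phenol/chloroform and ethanol precipitate. A column cleanup will do if time is short. Use 1 to 1.5 µg per 20 µl, since the larger plasmid gives fewer copies per microgram.

2. The RNA may be degrading. Long transcripts suffer more from trace RNase and from prolonged warmth with magnesium. Include inhibitor at 1 U/µl, keep the DNase step to 15 minutes, and add EDTA before any heating.

3. T7 may be stopping early. Use fresh DTT, dissolve any buffer precipitate, assemble at room temperature, and add pyrophosphatase if your mix lacks it. Try a parallel tube at 30 °C for three hours, which sometimes improves the full-length fraction.

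To tell these apart today, take 1 µl at one hour, at two hours and after LiCl. Heat in formamide loading dye with EDTA at 70 °C for five minutes and run beside GFP, ideally on a denaturing gel, since folding alone can smear long RNA. A worsening smear suggests degradation, while one present from the start suggests damaged template or early termination. If the loss comes after LiCl, replace those solutions and avoid overdrying the pellet, as long RNA redissolves slowly.

If it still smears, make a fresh plasmid prep, sequence it and try a kit intended for long transcripts. With an encoded poly(A) tail, oligo(dT) purification will also remove prematurely terminated products.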